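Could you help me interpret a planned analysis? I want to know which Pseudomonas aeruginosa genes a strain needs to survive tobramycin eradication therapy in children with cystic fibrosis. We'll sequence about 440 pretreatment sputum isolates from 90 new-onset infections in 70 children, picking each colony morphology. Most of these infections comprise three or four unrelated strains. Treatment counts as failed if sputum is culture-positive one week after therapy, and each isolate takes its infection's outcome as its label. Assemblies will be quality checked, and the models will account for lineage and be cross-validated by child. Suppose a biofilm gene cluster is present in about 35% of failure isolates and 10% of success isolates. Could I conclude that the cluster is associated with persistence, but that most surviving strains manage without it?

The numbers turn on what a failure isolate represents. You have about five isolates per infection, usually from three or four unrelated strains. Just one surviving strain makes the culture positive, yet all its neighbours get the failure label too, even if tobramycin killed them.

Suppose the cluster were absolutely required for survival, and each failed infection held one surviving carrier. Carriers would then make up roughly a quarter to a third of failure isolates, assuming strains are sampled about evenly. If the other strains carried it at the 10% background rate, we would expect roughly 33 to 40%. Your 35% is thus just what you could see if every survivor had the cluster. The 10% in successes also fits, since a gene can be necessary without being sufficient.

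For non-carriers to be most of the survivors, many of the cluster-negative isolates would have to persist. That is possible, but pretreatment sequences and an infection-level outcome cannot distinguish it from their being eliminated. With mixed infections as the norm, this ambiguity is large enough to reverse your reading. Lineage adjustment and cross-validation by child do not repair the labels.

You could conclude that the cluster is associated with treatment failure, provided it holds up in your models, but not that most surviving strains manage without it. It could be present in all of them. First, reanalyse by infection, asking whether any isolate carries the cluster. If it is required, nearly all failed infections should contain a carrier, against roughly 30% of successes, whereas many well-sampled failures with no carrier would argue against necessity. Then sequence isolates from the positive post-treatment cultures and match them to the pretreatment strains. That will let you label each strain as persisting or cleared and measure directly how many survivors lack the cluster.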